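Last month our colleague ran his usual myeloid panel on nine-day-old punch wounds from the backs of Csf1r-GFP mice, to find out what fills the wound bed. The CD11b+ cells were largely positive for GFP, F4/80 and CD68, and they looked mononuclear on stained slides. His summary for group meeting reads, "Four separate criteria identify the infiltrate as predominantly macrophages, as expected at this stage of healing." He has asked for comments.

**Review:** The conclusion may be correct, but it needs a Ly6G measurement. His four criteria can all be satisfied by a single Ly6G+ population in inflamed mouse skin. Such cells lack CX3CR1 reporter expression and are therefore unlikely to be monocyte-derived. They can also gather after the monocytes do, so a late sample offers no assurance. Where they occur, leaving out Ly6G causes a modest overcount early on and can misidentify the largest population later.

This behavior is known from infected skin. Its frequency, timing and function in sterile wounds are uncertain, so he should check directly, as follows.

1. He should rerun the panel with Ly6C and the Ly6G-specific antibody 1A8. This is the essential change. The Gr-1 antibody RB6-8C5 will not serve, because it sees both molecules.
2. He should restrict analysis to single CD11b+ cells without CD19, CD90 or NK1.1. A neutrophil stuck to a macrophage could otherwise pass for one unusual cell.
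3. He should draw the Ly6C+Ly6G− and Ly6C+Ly6G+ gates first, then compare GFP, F4/80 and CD68 in each with fluorescence-minus-one controls.
4. He should subtract the Ly6G+ percentage from 100% and treat the result as a ceiling for monocytes/macrophages, since it can still contain dendritic cells and eosinophils.
5. He should follow up any ambiguous subset in a separate group of CX3CR1-GFP mice. Failure to stain for surface CD115 would tell him little in digested inflamed tissue.
6. He should add earlier and later wounds, perhaps on days two, six and thirteen, because the leading population may change.

For group meeting, the sentence should read, "The wounds contain mononuclear CD11b+ myeloid cells expressing Csf1r-GFP, F4/80 and CD68." If most also prove Ly6G−, he can write "predominantly monocytes/macrophages." If a substantial Ly6G+ subset appears, he should report it separately by its markers and leave its lineage open.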